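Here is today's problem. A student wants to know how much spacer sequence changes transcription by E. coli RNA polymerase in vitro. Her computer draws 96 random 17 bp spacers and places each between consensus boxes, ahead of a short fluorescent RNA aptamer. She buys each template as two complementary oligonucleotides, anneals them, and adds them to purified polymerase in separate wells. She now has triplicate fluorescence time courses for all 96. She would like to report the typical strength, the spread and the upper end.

You might hesitate at promoters this close to ideal. When they are cloned in bacteria, the strongest can prevent colonies from forming, even with weak translation. The survivors then understate the range and may favor motifs that reduce transcription. In that setting, you would compare colony yields and sequences with low-activity and promoterless libraries.

But look at where her templates came from. She annealed synthetic DNA and put it straight into the reaction. No cell had to survive carrying it, and every sequence she drew has a measurement. There is no cloning loss for those controls to detect, so we analyze this as an ordinary random sample.

First, subtract the background and fit a slope to the early, linear part of each time course. With equal template concentrations, that slope is her measure of relative strength.

Second, average the three slopes for each template and note their scatter. That tells her how much of the apparent spread is assay noise. Remember that she has 96 independent sequences, however many wells she filled.

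Third, plot the distribution and report the median, the interquartile range and the observed extremes. For a confidence interval on the median, resample the 96 values with replacement a few thousand times and take the middle 95 percent of the resulting medians.

Fourth, consider the upper end. For n independent draws from a continuous distribution, the chance that the next exceeds them all is 1/(n + 1). Here that is 1/97, or about one percent. Rare stronger spacers may well exist, and testing more templates is a perfectly good way to find them.

Finally, rerun the best few in fresh reactions, since the top reading often benefits from a little luck. She can then report her distribution as a fair estimate for this promoter design under these reaction conditions.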